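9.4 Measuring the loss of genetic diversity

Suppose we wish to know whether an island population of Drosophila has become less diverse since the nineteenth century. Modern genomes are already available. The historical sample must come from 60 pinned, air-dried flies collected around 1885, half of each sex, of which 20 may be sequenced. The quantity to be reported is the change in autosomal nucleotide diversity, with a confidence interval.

The precision of this estimate depends on how many alleles can be read reliably, which is largely settled when the flies are chosen. Selecting big females for their extra tissue can backfire. They appear more prone to weak libraries, possibly because slower drying prolongs decay, whereas a male of 1 mg can yield a sound genome.

Calculate the expected number of weak genomes as W = fF + 0.1M, where F and M count females and males and f lies between one third and one half. A genome that remains below 10× depth or 80% breadth after topping up contributes only one allele per site, its most frequent base. If none is rescued, twenty flies supply at most 40 − W alleles, or about 38 from males and 30 to 33 from females. Choose males, therefore, and direct spare sequencing toward any females used.

Deamination can inflate historical diversity and mimic a decline. If singletons are unusually rich in A and T, exclude singletons and compare periods at matched sample sizes.

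The sex effect is not consistently reported. Test it in a shallow pilot, comparing autosomal quality between sexes from one collection.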